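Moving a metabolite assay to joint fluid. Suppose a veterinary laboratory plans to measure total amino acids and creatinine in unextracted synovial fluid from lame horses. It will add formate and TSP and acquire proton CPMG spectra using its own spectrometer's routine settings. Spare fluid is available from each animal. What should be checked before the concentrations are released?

Likely fault: Expect low readings. Protein broadens and weakens CPMG peaks, hiding up to half the concentration in plasma, and joint fluid may behave similarly. TSP also loses signal with albumin, so choose another concentration reference, such as formate.

Check: Compare nonvolatile metabolites in a few intact samples with methanol-extracted aliquots containing a recovery standard.

If they agree within about 10%, keep the uncorrected values.

If intact values are lower, try total = visible × (0.567 × broadening + 0.9984) on resolved peaks. Broadening is the metabolite's width increase over a matched, well-shimmed, protein-free standard, minus formate's corresponding increase, using full half-height widths in Hz. These coefficients belong to plasma and protein-rich urine at 600 MHz with an 80 ms echo train, so adopt them only if the gap closes.

If a gap persists at different settings, a new slope may help. Titrate 0–18 g/L albumin into 6.025 mM TSP containing formate, and regress the ratio of protein-free to observed TSP area against shim-corrected broadening. Use the new fit if it brings agreement, and otherwise report from extracts.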